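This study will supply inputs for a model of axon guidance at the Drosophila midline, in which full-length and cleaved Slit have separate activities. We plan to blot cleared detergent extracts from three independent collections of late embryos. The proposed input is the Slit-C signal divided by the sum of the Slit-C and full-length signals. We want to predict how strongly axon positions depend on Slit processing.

Taken at face value, this ratio could set cleavage to zero in embryos that do cleave Slit. Some extracts show full-length Slit and Slit-N readily but Slit-C only sporadically. Because detection is inconsistent across laboratories, we will characterize our preparation before fitting.

1. Our primary analysis will probe every extract for both ends, using anti-Slit-N at 1:50,000 and C555.6D at 1:100. Slit-N will establish cleavage. If both fragments are missing, we will validate detection with a positive control.
2. We will examine the 40 and 80 kDa regions, accepting an 80 kDa band if it is almost abolished in amontillado mutants.
3. If Slit-N is the sole fragment, we will blot a hot-SDS extract of the pellet. We will also dissociate about 75 embryos in 500 µL of M3 medium with six loose-pestle Dounce strokes, pellet the cells and blot the medium, concentrating only with a cutoff far below 40 kDa. Any fraction containing Slit-C will be collected thereafter.
4. If both are blank, we will wash the cells in PBS and treat them in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. After seven minutes at 4,000 × g, we will blot the supernatant beside a no-enzyme sample. This reveals a band near 40 kDa in some preparations, with unknown recovery.
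5. Digestion might release matrix-bound fragment, but it might also cut intact Slit. We will incubate soluble full-length Slit with and without collagenase in parallel. If the enzyme produces the band there, we will set the digest aside. Otherwise, it will serve for detection only.
6. If Slit-C never appears, we will report it as undetected under these conditions, without inferring degradation.

Neither Slit-N nor a digest band measures the fraction cleaved. We will therefore run the model across a broad range of that fraction, exclude zero if cleavage is confirmed, and report the predictions that hold throughout.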